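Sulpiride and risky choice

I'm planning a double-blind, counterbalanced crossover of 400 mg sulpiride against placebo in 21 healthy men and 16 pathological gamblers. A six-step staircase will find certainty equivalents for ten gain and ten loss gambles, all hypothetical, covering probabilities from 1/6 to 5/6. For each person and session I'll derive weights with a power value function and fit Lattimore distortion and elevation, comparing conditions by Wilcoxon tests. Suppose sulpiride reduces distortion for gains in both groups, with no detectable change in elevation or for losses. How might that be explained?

Each choice narrows a staircase to a certainty equivalent, which the power function converts to a weight, and the Lattimore fit then splits the weights into slope and height. Staircase rounding loses a little precision, but equally in both sessions.

The equations could misallocate a change, for example by recording altered value curvature as distortion. To explain this result, however, the error would have to differ systematically with drug and alter slope while sparing elevation. Curvature errors move all weights in the same direction, so should show up largely in elevation, and a stable misfit mostly cancels within each person. Between 1/6 and 5/6, the usual two-parameter weighting functions are also very similar, so another equation is unlikely to remove the effect.

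Sedation could enter earlier, but careless choices would tend to flatten the weights and increase distortion, opposite to the result.

The likeliest explanation is that D2/D3 antagonism makes the weighting of reward probabilities more nearly linear, reducing overweighting of long shots and underweighting of likely wins without changing overall optimism. Altered striatal dopamine signalling is a plausible route, shared by gamblers and healthy men, although autoreceptor and postsynaptic actions cannot be separated here. Losses may depend less on this system, but claiming specificity requires directly comparing the drug effects for gains and losses.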